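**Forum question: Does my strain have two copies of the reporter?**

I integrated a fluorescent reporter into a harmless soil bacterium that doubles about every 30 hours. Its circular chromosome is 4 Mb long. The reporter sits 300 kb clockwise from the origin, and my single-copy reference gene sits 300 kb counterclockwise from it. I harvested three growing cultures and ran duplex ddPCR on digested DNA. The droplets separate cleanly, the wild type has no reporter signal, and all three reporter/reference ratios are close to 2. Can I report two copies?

**Best answer**

A hasty reading would blame your extra signal on chromosome replication and throw away a real second copy.

That explanation deserves attention when an insert lies near the origin and its reference lies near the terminus. Partly copied chromosomes can then make one insertion read around one and a half, even in cells that take days to double. In that arrangement, you would switch to a neighboring reference gene and measure the bias in wild type.

Your two loci, however, are each 300 kb from the origin. The forks reach them at about the same time. The expected bias is 2^[(C/τ)(x_reference − x_insert)], where C is replication time, τ is doubling time, and x is fractional distance from origin to terminus. Your x values are equal, so the factor is 1.

Keep your reference. Calculate λ = −ln(negative droplets/total droplets) for each channel, divide the reporter value by the reference value, and report about two copies per chromosome. To learn how they are arranged, test for vector backbone and sequence across the locus.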